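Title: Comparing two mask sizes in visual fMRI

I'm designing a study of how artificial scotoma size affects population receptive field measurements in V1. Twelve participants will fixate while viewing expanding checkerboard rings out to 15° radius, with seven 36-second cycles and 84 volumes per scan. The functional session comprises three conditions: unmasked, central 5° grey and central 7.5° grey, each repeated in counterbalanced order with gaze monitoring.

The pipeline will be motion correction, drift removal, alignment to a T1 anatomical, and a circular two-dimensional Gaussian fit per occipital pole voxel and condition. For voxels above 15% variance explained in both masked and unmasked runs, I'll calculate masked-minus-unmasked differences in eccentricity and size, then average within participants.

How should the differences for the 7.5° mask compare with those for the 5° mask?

Let's put the timing on the board. Seven 36-second cycles over 84 volumes gives us 3 seconds per volume. Assuming linear expansion, the ring moves about 0.4° per second, or 1.25° per volume. Its centre is hidden for roughly 12 seconds by the smaller mask and 18 by the larger. That 6-second difference is two volumes, or a sixth of a cycle. Could haemodynamic lag obscure it? An error of a second or two is worth under 1°, against 2.5° between mask edges, and largely cancels in our subtraction.

Now we take a pole voxel preferring about 2°, with a Gaussian width near 1°. The mask edges are 3 and 5.5 widths away, so its main drive runs out under either mask. What remains comes from neurons with unusually large or displaced fields, or from surround and feedback signals. Those responses are tied to more peripheral ring positions, pulling the fit outward, and further with the larger mask.

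The weaker signal also raises the question of selection. With 84 independent points, noise would pass 15% variance explained well under 1% of the time, though autocorrelation could raise that to a few percent. Chance fits would dominate only if survival fell to about that level, which the repeated runs let us check. More likely, we keep a responsive minority that differs between masks, so we should report counts and also compare voxels common to both.

We should therefore expect positive eccentricity differences for both masks, larger for 7.5°, very roughly by the extra couple of degrees masked, with fewer voxels surviving. Fitted sizes should probably also increase more with 7.5°, although that ordering is less secure because rings alone and a truncated response constrain width poorly. These would be changes in which responses dominate a voxel's fit, and would not require cortical reorganisation.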